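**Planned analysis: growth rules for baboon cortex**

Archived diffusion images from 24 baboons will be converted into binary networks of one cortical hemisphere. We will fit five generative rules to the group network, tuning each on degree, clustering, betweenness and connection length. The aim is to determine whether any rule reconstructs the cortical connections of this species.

Max(KS) will count as distributional evidence only, because well-scoring human models can misplace hubs and miss most long within-hemisphere edges, and primate tracer models also miss both. For 100 networks per rule, we will report Spearman nodal degree correlation and the fractions of recovered and false edges in three length bands scaled to baboons. Baselines will use distance alone and 20 random maps smoothed by five rounds of neighbor averaging. We will claim reconstruction only for a rule whose placement surpasses both baselines and approaches that between baboons at identical parcellation and density.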